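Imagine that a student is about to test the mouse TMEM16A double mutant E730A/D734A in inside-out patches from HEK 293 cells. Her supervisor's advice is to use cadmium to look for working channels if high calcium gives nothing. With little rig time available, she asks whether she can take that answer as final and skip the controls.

**What supports the advice?**

Single D734 mutants that are silent in 10 mM calcium or strontium give robust currents in millimolar cadmium in this preparation. Cadmium has only about a thousandth of calcium's potency on wildtype, but single substitutions at E698, E701, E730 or D734 weaken its action much less.

**Can she rely on it unchecked?**

No. That tolerance is unproven when two residues are replaced together, and even some single mutants lose cadmium sensitivity. A flat trace could come from working channels that neither ion can open, while an apparent current could be leak.

**What should she do?**

Cadmium is still the place to start. She should bathe the cytoplasmic face at +60 mV in 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES, pH 7.2, omitting chelators, and first confirm that this opens wildtype. If the double mutant stays silent, she should leave its status open. If it gives a current that reverses on washing and is missing from untransfected patches, she should score it as forming working channels.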